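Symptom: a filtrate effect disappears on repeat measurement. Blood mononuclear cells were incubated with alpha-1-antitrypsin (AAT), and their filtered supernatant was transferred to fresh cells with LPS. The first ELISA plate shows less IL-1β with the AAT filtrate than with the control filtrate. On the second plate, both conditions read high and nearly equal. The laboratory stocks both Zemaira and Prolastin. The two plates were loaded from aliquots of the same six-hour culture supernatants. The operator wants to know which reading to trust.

Compare the raw absorbances on each plate with that plate's standard curve. Samples near or above the plateau can look equal even when their concentrations differ considerably.

A lost filtrate effect can have a biological cause when the AAT product or lot changes between cultures. Suppression of LPS-induced IL-1β tracks the free thiol at Cys232. This is abundant in Zemaira, which is purified with a reducing step, while thiol-poor Prolastin should do little or nothing. ATP-triggered assays rank the preparations the other way round. After a product change, you would therefore measure free thiols before expecting the earlier effect.

Here, both plates received the same supernatants. The AAT, donors and incubation were identical, so the product cannot explain the disagreement. Continue with ordinary ELISA troubleshooting.

1. Check tube labels and plate maps, particularly for a control sample loaded twice.
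2. Confirm the dilution used on each plate and the factor entered in the calculation.
3. Inspect the blanks. High background suggests poor washing, contaminated substrate or excess detection reagent.
4. Review standard reconstitution, development time and the storage history of the aliquots.
5. Thaw an unused aliquot of each supernatant and prepare several dilutions, such as 1:5, 1:20 and 1:80.
6. Run them in duplicate with fresh standards, keeping each donor's treated and control samples on one plate.
7. Multiply each in-range concentration by its dilution factor, and confirm that the dilutions agree within your usual tolerance.
8. Calculate percentage suppression for each donor as 100 × (1 − treated/control).

Report the measurement that meets the assay's acceptance criteria, whether or not it shows suppression, and record why any plate was rejected. Resolving this discrepancy requires neither a thiol assay nor replacement AAT.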